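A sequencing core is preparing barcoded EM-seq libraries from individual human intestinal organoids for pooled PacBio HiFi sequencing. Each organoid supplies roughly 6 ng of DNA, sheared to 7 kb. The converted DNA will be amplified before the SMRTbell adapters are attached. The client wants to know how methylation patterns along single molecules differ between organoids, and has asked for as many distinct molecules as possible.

**Why reconsider the usual denaturation in 20% formamide at 85 °C?**

It lowers long-library yield, probably by breaking strands. That loss precedes PCR, so neither more cycles nor a different sequencer reverses it.

**What should replace it?**

Mix 6.6 µL of protected, purified DNA with 13.4 µL formamide (about 67%). Heat for 10 minutes at 80 °C, chill promptly and add APOBEC reagents to 100 µL without a cleanup.

**How can the core verify the benefit?**

Supporting evidence is thin, so split a sample, keep PCR cycles equal, and compare yield, conversion and depth-matched duplicate rates.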